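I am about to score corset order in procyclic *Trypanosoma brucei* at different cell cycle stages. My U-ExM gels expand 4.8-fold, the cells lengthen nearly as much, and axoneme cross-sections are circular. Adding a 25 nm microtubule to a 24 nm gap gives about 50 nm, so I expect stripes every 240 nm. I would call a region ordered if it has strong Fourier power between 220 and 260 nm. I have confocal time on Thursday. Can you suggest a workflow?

Scored that way, well-ordered corsets would probably be labelled disordered. Their expanded period is usually around 300 nm, mostly 270–330 nm, which is beyond your upper limit. That corresponds to about sixfold expansion, and it occurs even when gel size, cell length and round axonemes all suggest about 4.7-fold. Composition probably determines how far each structure swells, so let the corset itself set your window.

Before Thursday, settle on one preparation. Fixing in solution largely preserves shape, whereas sticking live cells to glass flattens them and could change spacing. If you index-match with concentrated sucrose, expect about 10% gel shrinkage.

At the microscope, close the pinhole to about 0.4 Airy units and use 50–100 nm pixels with 100 nm z-steps. Collect around ten patches near the coverslip in which the microtubules run parallel to the focal plane. For each, average only the slices containing that layer.

Next comes the decisive part. Compute two-dimensional Fourier transforms and inspect a wide range at right angles to the microtubules. Use 0.8–2 times your prediction, about 190–480 nm. Write down where the dominant band starts and ends in every patch, converting with period = 1/frequency. Verify it with two inverse transforms: the band by itself should give back the stripes, and its complement should be mostly free of them.

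Now centre the scoring window on your measured mean and make it span the patch-to-patch variation. Something like 240–380 nm around 300 nm (3.3 cycles/µm) is likely. That guidance rests on little data from a single protocol, so follow your own values if they differ.

Finally, give both the gel factor and the apparent local factor, which is your period divided by 50 nm. It is only apparent because the electron microscopy reference may itself have shrunk. Avoid treating image distances divided by 4.8 as native sizes.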